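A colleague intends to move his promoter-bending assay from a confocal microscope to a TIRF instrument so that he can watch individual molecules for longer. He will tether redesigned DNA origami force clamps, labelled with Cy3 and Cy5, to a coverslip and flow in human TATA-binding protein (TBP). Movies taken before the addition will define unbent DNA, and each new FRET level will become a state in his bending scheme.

A before-and-after comparison is the standard control, but it cannot separate ordinary bending from a signal that needs both protein and origami. Such a signal occurs in confocal measurements of diffusing clamps with ATTO 532 and ATTO 647N, where TBP adds density around 0.4–0.5 in efficiency that the free duplex does not give. Whether it carries over to his design, dyes and surface is an open question, and he should not assume those changes remove it.

The place to start is a channel containing the same labelled promoter tethered as a plain duplex, imaged before and after TBP under matching conditions. He should compare its histograms with the clamp histograms before building any scheme.

If TBP produces the middle level on both, it remains a candidate bending state. If only the clamps show it, he should fit its area freely across forces and replicates, and a steady area can then be handled as a fixed nuisance Gaussian. I recommend going ahead with the duplex channel added, and reporting any origami-only middle level without a bending assignment.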